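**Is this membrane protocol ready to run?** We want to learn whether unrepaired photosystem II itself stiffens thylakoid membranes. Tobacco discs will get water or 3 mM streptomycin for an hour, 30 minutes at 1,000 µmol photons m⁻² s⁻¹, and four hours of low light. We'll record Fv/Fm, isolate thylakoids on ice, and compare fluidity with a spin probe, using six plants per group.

**Best answer:** Not quite, because you will assign a treated-minus-control difference to one target, with only a broad health check alongside. When a blocker also alters a linked process that feeds the same measurement, subtraction bundles both effects together.

Vascular physiologists meet this when silencing sensory nerves with capsaicin. It also cuts the vessel lining's nitric oxide, inflating the nerves' apparent role in dilation, while compensating signals keep the customary control normal.

Your linked process is the xanthophyll cycle. Zeaxanthin can make membranes more rigid, so you could blame damaged photosystems for stiffness caused by pigment. Whether it would shift your probe appreciably needs testing.

Streptomycin slows zeaxanthin epoxidation after exposures this mild, even with Fv/Fm indistinguishable from controls. Nuclear encoding doesn't exempt the epoxidase, which may be responding indirectly to stalled repair. The evidence is limited, but expect a de-epoxidation state roughly ten points higher.

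Add HPLC samples from both groups before the light, immediately afterwards and at harvest. Calculate 100 × (Z + 0.5A)/(V + A + Z) from zeaxanthin, antheraxanthin and violaxanthin. If the groups differ, harvest extra water controls earlier in recovery, and compare fluidity at matched pigment levels.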